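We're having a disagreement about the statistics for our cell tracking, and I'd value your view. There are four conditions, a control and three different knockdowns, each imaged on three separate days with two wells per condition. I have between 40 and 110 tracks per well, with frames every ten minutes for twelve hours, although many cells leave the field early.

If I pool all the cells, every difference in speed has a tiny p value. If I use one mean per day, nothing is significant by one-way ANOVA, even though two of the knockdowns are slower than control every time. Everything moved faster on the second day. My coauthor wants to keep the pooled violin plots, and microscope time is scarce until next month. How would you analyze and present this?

Use the daily means, but include day as a block. Pooling treats related cells as independent replicates, while ordinary one-way ANOVA counts your fast second day as noise, which can hide consistent differences.

1. Calculate each track's mean step speed, using one minimum duration throughout, say an hour. Requiring complete tracks would discard fast cells that leave, so check that another cutoff gives similar results.
2. Average the log speeds within each well, then average the two wells, giving twelve values.
3. Fit condition plus day, followed by Dunnett's comparisons against control. In Prism, use repeated-measures one-way ANOVA matched by day, assuming sphericity.
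4. Report each knockdown as a percentage of control with its 95% confidence interval, stating that n is three experiments.

A mixed model with random effects for day, day by condition and well is a reasonable alternative, but should give much the same answer here.

Your coauthor can keep the violins as a pale background. Overlay the daily means, colored by day and joined across conditions, and take the p values from the blocked analysis. This is usually called a SuperPlot.

You need no new imaging for this. If the intervals remain wide, report the consistent direction and fix the number of extra days before next month, since more days will help much more than more cells.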